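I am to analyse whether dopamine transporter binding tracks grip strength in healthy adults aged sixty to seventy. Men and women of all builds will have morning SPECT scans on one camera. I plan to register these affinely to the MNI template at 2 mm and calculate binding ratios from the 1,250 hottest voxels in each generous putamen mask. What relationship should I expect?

Both my variables could depend on how big a person is. When a score responds to some background trait, it will correlate with other things that follow that trait, whether or not the biology is connected. I remember that in Arabidopsis infected with a wilt fungus, the least stunted families can carry the most fungus, probably because speed of development influences both measurements.

Strong grips tend to belong to larger people, who tend to have larger heads. Which way that pushes my ratio is a matter of anatomy. Striatal volume rises only as intracranial volume^0.4, whereas affine registration rescales everything alike. Small heads therefore arrive with oversized striata, my 1,250 voxels cover only their brightest core, and their ratios come out high. I should expect a pull towards a negative correlation, which could hide a real positive one or suggest that weaker people have more transporter.

So I will let the count follow the registered striatum. For each scan I will take DET, the absolute determinant of the native-to-template affine in millimetres, and confirm that smaller heads give larger values. Then I will average the hottest round(1250 × DET^0.6) voxels per side, about 1,530 at a typical DET of 1.4. The trend of ratio against DET should weaken without disappearing, so I will also include DET when I model grip strength.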